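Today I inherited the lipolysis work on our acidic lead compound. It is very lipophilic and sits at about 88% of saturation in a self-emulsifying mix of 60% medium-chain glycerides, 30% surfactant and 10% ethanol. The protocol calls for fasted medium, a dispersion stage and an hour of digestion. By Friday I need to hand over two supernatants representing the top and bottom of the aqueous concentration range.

The obvious first try is to take the start and end of digestion. The start suits me, because drug in fine droplets stays in the supernatant and should read near the total. The end could mislead me, though. Drug can fall into dense oil and precipitate within minutes, then partly come back. I will therefore sample just before pancreatin and about 5 minutes after, inhibit lipase immediately and pipette clear of the oil above the pellet. That timing comes from one acid and its salts, so I will check it with a pilot first.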